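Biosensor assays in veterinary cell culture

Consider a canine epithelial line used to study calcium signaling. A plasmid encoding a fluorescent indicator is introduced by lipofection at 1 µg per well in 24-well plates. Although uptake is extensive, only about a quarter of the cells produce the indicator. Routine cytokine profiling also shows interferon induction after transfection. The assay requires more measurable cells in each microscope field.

Good uptake combined with cytokine induction suggests that the cells are receiving more DNA than is useful. Increasing delivery could strengthen antiviral defenses that restrict expression, whereas a tenfold cut may increase the number of usable cells.

Prepare a descending series of 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate. Use the original volume of lipid throughout, even though this departs from the manufacturer's ratio. Do not replace the missing mass with carrier, because DNA sensors can detect that as well.

After one and two days, determine the expressing fraction, viable cell number and signal intensity. Intensity matters here because a faintly positive cell may give an unusable calcium trace. Among the doses that perform best, take the smallest. Follow interferon lambda transcripts with canine-specific primers, using lipid without DNA as the baseline.

Support for this approach comes from human PC-3 cells, so the series must establish whether it transfers to dog cells. Even a clear improvement would not prove an immune cause, because lipid-rich complexes may simply work better.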